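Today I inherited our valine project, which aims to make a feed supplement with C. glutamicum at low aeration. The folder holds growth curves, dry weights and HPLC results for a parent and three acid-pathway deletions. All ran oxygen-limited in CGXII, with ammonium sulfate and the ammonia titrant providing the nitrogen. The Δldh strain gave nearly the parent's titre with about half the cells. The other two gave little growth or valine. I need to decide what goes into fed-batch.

I should keep Δldh and try it with urea before booking the fed-batch. Ranking on growth or titre alone would favour the parent, yet this mutant makes nearly twice as much valine per cell mass. If I can recover its biomass, it could come first.

The easy explanation is that it cannot recycle NADH without lactate formation. However, our medium has no urea, and adding it can return Δldh growth to roughly parental levels. A culture making little acid gets little ammonia from the controller. Urea supplies nitrogen regardless, along with CO2 that might support NAD+ regeneration through succinate. Neither explanation is established, so a comfortable ammonium balance would not excuse skipping the test.

First, I will formalise the shortlist using titre over dry biomass at one shared time, with absolute titre beside it. The two mutants that barely produce can go.

Next comes the experiment that matters most. I will run parent and Δldh in replicate, with and without 5 g/L filter-sterilised urea on top of the ammonium sulfate. Should I get just one mutant run, it gets urea. I will match stirring, gas flow and fill, since a zero oxygen reading does not define supply, and keep acid ready for an early pH rise.

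I will log ammonia use and assay ammonium, organic acids and amino acids. With acids in mol/L, 14 × (lactate + acetate + 2 × succinate) estimates the dosed nitrogen in g/L.

If growth and glucose uptake recover and the valine advantage survives, both strains go into fed-batch with urea. Titre, yield and volumetric productivity will decide. I expect the lead to shrink, and I must recheck succinate and acetate, which may climb.

Support for this rescue is slim and comes from another product, so my own controls must settle it for valine. I will also try several oxygen levels.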